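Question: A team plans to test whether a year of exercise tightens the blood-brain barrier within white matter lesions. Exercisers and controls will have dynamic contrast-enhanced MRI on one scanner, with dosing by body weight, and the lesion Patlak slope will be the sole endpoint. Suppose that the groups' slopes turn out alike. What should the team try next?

Model answer: The endpoint merges two quantities, both of which the intervention might change. When a boundary grows larger while becoming harder to cross, total passage can stay level.

The slope is approximately permeability times vessel surface. If exercise preserved vessels while tightening them, a benefit could be mistaken for no effect. Whether it does so needs checking, especially as reports conflict even on whether lesions contain more or less plasma than normal tissue.

The team should extract plasma volume (vp) from the intercepts and report it for lesions and normal white matter in each group. They should give group and regional contrasts with and without vp, including confidence intervals. An adjusted null would still be inconclusive, because vp isn't surface: lesions can have fewer, wider vessels that store more plasma per unit of wall. Estimating tightness requires dividing the slope by an independent measure of surface.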